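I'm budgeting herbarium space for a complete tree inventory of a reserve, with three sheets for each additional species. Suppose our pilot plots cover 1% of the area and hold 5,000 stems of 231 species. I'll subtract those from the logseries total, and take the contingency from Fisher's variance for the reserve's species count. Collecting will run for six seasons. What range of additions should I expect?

Look at where your contingency comes from. It describes a count at full size, whereas your knowledge comes from a small pilot. An error formula that is never told how much went unexamined cannot charge you for it, and so makes a forecast look nearly as firm as a finished tally.

Here the diversity parameter α is about 50, giving a total S near 461 and about 230 additions. Fisher's variance flattens out at α ln 2, which suggests a margin of only 12 species. But the additions are precisely the part you haven't seen, and subtracting the known species removes none of their uncertainty. You could easily run out of cabinets.

Extrapolating from 1% makes the true standard error about three to five times that classical value, even when the logseries is right. Work from the pilot's s species and n stems, its area a, and the reserve's area A. Put U = S − s, ω = aα/n, x = a/(a + ω) and X = A/(A + ω). Then

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Chance in the unseen number contributes about 230, and parameter uncertainty about 290, for a standard error of 23. Expect 185 to 275 additions if the model holds across the reserve, and budget for about 825 sheets.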